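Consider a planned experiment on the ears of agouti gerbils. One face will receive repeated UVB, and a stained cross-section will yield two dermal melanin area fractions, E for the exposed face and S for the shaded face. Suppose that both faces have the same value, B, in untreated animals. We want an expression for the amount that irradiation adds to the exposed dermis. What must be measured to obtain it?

Write E = B + r and S = B − f, where r is the rise and f is any fall. Then E − S = r + f, which equals r only if f is zero. In young female C57BL/6J mice given repeated dorsal UVB, f is positive, so the gap exaggerates the rise. Its value in gerbils isn't established.

Therefore, measure B on each face in matched, unirradiated gerbils stained alongside, scoring dermis apart from epidermis. Report E − B for the exposed face, S − B for the shaded face, and E + S − 2B for net change.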